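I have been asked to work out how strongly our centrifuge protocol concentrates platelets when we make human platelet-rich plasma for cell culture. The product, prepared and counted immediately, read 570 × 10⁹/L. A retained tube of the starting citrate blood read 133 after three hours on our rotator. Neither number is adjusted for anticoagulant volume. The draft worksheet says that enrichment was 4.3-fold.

An analyzer counts separate platelets, and my retained tube spent hours forming clumps. Gentle rotation doubles citrate's three-hour loss to roughly 30%, so allowing 10–20% would undercorrect.

I estimate a probably normal starting count of 133 / 0.70 = 190, making enrichment about 570 / 190, or threefold. The shared dilution cancels.

Because donors vary, I will confirm this by repeating the preparation with immediate counts. An EDTA reference would tolerate the rotator, though dilution would then need matching. Magnesium sulfate would lose about as much as citrate unless I kept it still.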